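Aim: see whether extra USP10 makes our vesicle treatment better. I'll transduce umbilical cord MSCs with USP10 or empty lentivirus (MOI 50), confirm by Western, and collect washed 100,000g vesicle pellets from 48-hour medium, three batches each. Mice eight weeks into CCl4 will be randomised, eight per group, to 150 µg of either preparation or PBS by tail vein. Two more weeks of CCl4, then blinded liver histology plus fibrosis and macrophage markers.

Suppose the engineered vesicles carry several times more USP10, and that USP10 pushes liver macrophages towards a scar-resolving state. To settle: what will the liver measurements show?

Your collagen stain will reflect scar laid down over ten weeks minus whatever has been removed, while the macrophage markers will reflect both cell numbers and cell state. If the extra USP10 did nothing, both vesicle groups could still improve over PBS because MSC vesicles carry other active cargo, but they should resemble each other. Your empty-vector arm therefore provides the comparison you need.

Could something else separate those two groups? A 100,000g pellet can include medium proteins and residual lentivirus. However, both preparations share the same transduction and isolation, and these vectors don't replicate. Enough USP10 virus would have to survive medium changes and culture at 37 °C to transduce a meaningful share of liver cells, which is unlikely after ordinary washing and expansion.

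A real benefit could also be hidden if control vesicles already achieved the maximum effect, or if continuing CCl4 erased it. Eight weeks of established scar with ongoing injury should leave ample room for improvement. Intravenous vesicles are also taken up heavily by liver macrophages, so your cargo reaches the intended cells, and changes in their state and in collagen turnover can outlast the delivered protein. Continued injury should limit the benefit without necessarily abolishing it.

On your suppositions, I expect the most fibrosis with PBS, less with empty-vector vesicles, and the least with USP10 vesicles. Collagen area, α-SMA and Col1a1 should follow that order, with lower inflammatory macrophage markers and more of the resolving, matrix-degrading phenotype in the USP10 group. Expect partial improvement, probably clearer in the activation markers than in mature scar.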